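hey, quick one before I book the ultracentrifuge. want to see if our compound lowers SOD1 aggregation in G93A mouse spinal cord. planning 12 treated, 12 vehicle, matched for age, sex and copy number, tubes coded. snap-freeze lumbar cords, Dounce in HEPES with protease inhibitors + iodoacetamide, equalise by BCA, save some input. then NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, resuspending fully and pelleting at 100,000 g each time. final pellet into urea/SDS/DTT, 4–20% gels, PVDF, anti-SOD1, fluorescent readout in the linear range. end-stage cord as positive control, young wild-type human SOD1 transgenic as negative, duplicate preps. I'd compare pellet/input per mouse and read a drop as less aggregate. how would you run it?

Your blot will count any SOD1 that reaches the final pellet, so the first question is whether soluble protein could get there. These cords contain a large excess of it, and a little trapped supernatant could rival the aggregate signal. However, full resuspension through NP-40, high salt and sarkosyl should remove trapped and membrane-associated protein. The young wild-type transgenic also shows what abundant human SOD1 leaves behind when there is little aggregate to find.

Aggregates could form during handling through disulfide scrambling, but snap-freezing and iodoacetamide at homogenisation guard against that. Losing real aggregates is the opposite worry. The 1.5 M salt raises the density to roughly 1.06 g/mL, which may float myelin but is well below the density of protein aggregates. Your end-stage cord will show whether they survive the washes, and duplicate preps will expose erratic pellet recovery.

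The compound could also lower the signal without acting on aggregation itself. Reduced SOD1 expression would do that, but you have matched copy number and will see any substantial fall in the inputs. Epitope masking by bound compound or an altered fold is unlikely to survive urea, SDS and DTT. That treatment should also dissolve most of the pellet, and the gradient gel will reveal resistant species as a higher smear. Since the mice are age-matched, you also avoid comparing groups at end stage, where their burdens might have converged.

I'd book the ultracentrifuge and run it as planned. I'm fairly confident that the main risks of a false drop are already covered. With steady inputs and well-separated controls, a lower pellet/input ratio is reasonably read as less detergent-insoluble SOD1 aggregate in the lumbar cord.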